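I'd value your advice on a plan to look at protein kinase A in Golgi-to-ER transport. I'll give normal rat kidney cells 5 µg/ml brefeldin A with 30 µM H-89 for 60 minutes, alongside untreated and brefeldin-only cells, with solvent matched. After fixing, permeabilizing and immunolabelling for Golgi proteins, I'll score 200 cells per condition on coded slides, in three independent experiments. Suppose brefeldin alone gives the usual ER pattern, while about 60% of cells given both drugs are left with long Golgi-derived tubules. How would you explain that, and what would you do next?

Brefeldin releases COPI, and Golgi membrane extends into tubules that normally fuse with the ER and empty within minutes. Label remaining in tubules at 60 minutes has therefore left the stack without completing delivery. Fixation can fragment tubules, but would lower the count rather than create this difference.

The label could also have taken another route, since brefeldin drives trans-Golgi network membrane into tubules that join endosomes. However, the same markers reach the ER with brefeldin alone, which favours stalled retrograde carriers. Co-staining mannosidase II and TGN38 would confirm their origin.

The remaining question is the drug's target. H-89 inhibits protein kinase C, but several hundred times more weakly than PKA, needing roughly tens of micromolar even in vitro. Competition from millimolar cellular ATP makes substantial inhibition unlikely here. More sensitive kinases, including ROCK and the fission regulator protein kinase D, are more credible alternatives, although the latter acts chiefly on carriers bound for the cell surface. PKA itself should be strongly inhibited at this dose.

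The likeliest explanation is that tubules form normally, but their scission or fusion with the ER is impaired, with PKA a reasonable working candidate for the required kinase. Next, replace H-89 with myristoylated PKI or catalytic-subunit knockdown, confirming reduced PKA substrate phosphorylation. The same tubules would support PKA, while their absence despite effective inhibition would implicate another target. Then film a tagged Golgi enzyme through treatment and H-89 washout, keeping brefeldin present, to establish whether the tubules persist and subsequently drain into the ER.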